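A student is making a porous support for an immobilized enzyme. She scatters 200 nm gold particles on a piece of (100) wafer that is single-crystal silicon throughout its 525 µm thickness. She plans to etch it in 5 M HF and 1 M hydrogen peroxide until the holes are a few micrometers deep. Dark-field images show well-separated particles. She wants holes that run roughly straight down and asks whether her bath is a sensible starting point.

**1. When does an HF-rich bath give a false assurance of straight holes?**

It does so when the silicon is only about 12–18 nm thick and rests on oxide. With peroxide near 0.15 M, large gold particles can travel sideways and cut narrow slits, probably because the oxide blocks their descent while plentiful oxidant keeps them etching. Such films need about 20 mM peroxide in concentrated HF.

**2. Does that concern apply to her sample?**

It does not. Her wafer is silicon all the way through, so a particle that sinks a few micrometers still has hundreds of micrometers of silicon beneath it. Ordinary bulk practice applies, and cutting the peroxide to the thin-film level would needlessly slow the etch.

**3. How should she assess the bath and proceed?**

She should calculate the usual molar ratio, ρ = [HF]/([HF] + [H2O2]) = 5/(5 + 1) ≈ 0.83. This exceeds the bulk guideline of 0.7. She can etch as planned, with full HF precautions, and check depth and direction in a cleaved cross section by SEM.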